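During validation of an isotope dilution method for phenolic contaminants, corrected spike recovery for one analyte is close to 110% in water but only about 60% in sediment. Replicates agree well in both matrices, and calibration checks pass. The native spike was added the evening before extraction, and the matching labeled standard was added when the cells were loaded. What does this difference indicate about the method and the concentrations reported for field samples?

The labeled standard is most likely not equilibrating with the native analyte in sediment. Overnight, the native spike binds to the solids, while the freshly added label remains easy to extract. Isotope dilution corrects only losses that both share, so good precision and calibration cannot reveal this bias.

Field sediment concentrations are therefore probably underestimated, possibly by more than 40% because aged residues can bind more strongly. The alternative is that the spike degraded or evaporated overnight, which may not reflect how field residues behave. The water result is acceptable under typical criteria.

To distinguish these, run three tests in triplicate:

- Add both standards just before extraction. Recovery near 100 to 110% confirms a timing effect, while a low result points to a spiking error or interference with the label.
- Add both the evening before. Restored corrected recovery with lower absolute recovery shows that the label now tracks the loss.
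- Re-extract the spent sediment with a stronger or acidified solvent. Finding the missing analyte confirms sorption, while finding none suggests degradation, evaporation or irreversible binding.

For sorption, equilibrate the label overnight and strengthen the extraction, checking it by repeated extraction of field sediment. For instability, keep samples cold and dark and shorten holding times. Until then, flag sediment results for this analyte as potentially biased low, rather than dividing them by 0.6.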